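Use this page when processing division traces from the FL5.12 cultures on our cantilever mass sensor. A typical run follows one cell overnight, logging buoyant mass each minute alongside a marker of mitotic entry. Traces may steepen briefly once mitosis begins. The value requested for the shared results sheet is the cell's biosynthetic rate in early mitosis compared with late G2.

Simply comparing untreated slopes can overstate biosynthesis, because mitotic swelling may bring in weighable solutes, even while translation rises.

1. Run vehicle and EIPA cells, starting at 10 µM, maintained from one to four hours before mitosis. Blocking sodium–proton exchange limits swelling.
2. Verify suppressed swelling by volume or density, normal G2 growth, and swelling-independent entry timing. Otherwise the comparison is unreliable.
3. Fit G2's last 30 minutes and mitosis's first 15, stopping before the slowdown towards metaphase. Divide slopes by window mean mass to remove size differences.
4. Record each cell's mitotic-to-G2 ratio. EIPA values better reflect net biosynthesis, and vehicle mean minus EIPA mean estimates the swelling-associated contribution.
5. Compare prophase translation, relative to same-sample G2, with and without EIPA using ten-minute O-propargyl-puromycin pulses, because the drug might reduce synthesis itself. Avoid arrest, which suppresses growth.
6. Label a vanished excess swelling-associated only if translation is unchanged. Losing both is inconclusive, while a persisting excess favours biosynthesis.

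Evidence is sparse and EIPA has other effects, so test each stock and never subtract a standard percentage.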